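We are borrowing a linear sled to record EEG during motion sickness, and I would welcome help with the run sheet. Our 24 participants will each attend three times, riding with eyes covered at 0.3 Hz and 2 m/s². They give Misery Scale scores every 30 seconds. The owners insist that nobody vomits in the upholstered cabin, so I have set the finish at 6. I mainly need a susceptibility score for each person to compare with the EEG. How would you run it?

Move your stop to the first rating of 4 or higher. Mild nausea can give way to vomiting in under half a minute, sometimes with no preceding rise to warn you. With repeated rides to 6, it would be prudent to expect retching or vomiting in about a quarter of your group, or six people.

1. Tell the owners that stopping earlier is an unproven precaution. Cover the upholstery and provide bags. If they need certainty, find another sled.

2. Ask riders to call out each change as it happens, and halt at the cutoff however calm the curve appears.

3. Score susceptibility from the early symptoms. For steady rises, divide the final rating by exposure time, so that 4 after ten minutes gives 0.4 per minute. Records reaching 3 can be informative, whereas those ending at 2 tell you little.

4. Pilot the procedure, observe through recovery, and tally events per person and per session. Tighten the cutoff if necessary. Twelve uneventful volunteers would still allow a risk near 3/12, or 25%.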